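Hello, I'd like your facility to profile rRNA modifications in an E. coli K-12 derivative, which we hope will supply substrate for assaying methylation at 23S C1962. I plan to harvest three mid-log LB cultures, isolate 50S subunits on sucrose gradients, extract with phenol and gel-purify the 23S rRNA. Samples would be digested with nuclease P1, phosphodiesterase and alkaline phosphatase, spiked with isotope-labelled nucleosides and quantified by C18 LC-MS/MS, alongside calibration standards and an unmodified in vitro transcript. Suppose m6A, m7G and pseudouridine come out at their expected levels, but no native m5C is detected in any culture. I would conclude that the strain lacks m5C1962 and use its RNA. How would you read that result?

Digesting RNA to nucleosides discards positional information, so the first question is whether total m5C can speak for one site. Here it can, because C1962 is the only known m5C in E. coli 23S rRNA. The other two ribosomal sites are in 16S, which your gradient and gel should largely remove. Any carryover would add m5C, so it could not explain an absence.

A technical false negative is the next possibility. One residue in about 2,900 is well within the usual reach of LC-MS/MS, and the similarly scarce m6A and m7G would show that loading and digestion were adequate. Labelled m5C in your spike would expose ion suppression or a missed retention window, while the calibration standards set the detection limit. The isomeric Cm at position 2498 should not confuse matters, since it gives a different base fragment. Contaminating deaminase could destroy m5C during digestion, but complete loss is unlikely and should also visibly deplete cytidine, including in your transcript control.

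Could you be sampling RNA that has not yet been methylated? RlmI acts early in assembly, so 50S subunits from mid-log cells should already carry the modification. Phenol extraction and gel purification should not remove a stable ring methyl group. Deproteinized 23S is also a suitable substrate for RlmI, which prefers free RNA to assembled subunits. The result would not tell you why the methylation is missing, but you do not need that to use the RNA.

Provided the labelled m5C is recovered normally, I would read the result as you do, with high confidence: the strain lacks m5C1962 down to your detection limit. The risk of a misleading negative looks small, so go ahead as planned and use its RNA.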